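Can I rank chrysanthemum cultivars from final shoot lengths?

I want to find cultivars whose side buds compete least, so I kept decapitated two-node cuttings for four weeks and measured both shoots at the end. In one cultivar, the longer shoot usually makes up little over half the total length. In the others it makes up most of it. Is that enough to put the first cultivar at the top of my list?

Repeat the experiment and measure both buds every day, because you need to know whether those shoots grew at the same time. A dominant shoot can stop elongating, after which its suppressed neighbor catches up. Your ratio, the relative growth index (RGI = longer / combined length), can then slide from nearly 1 to nearly 0.5 despite strong competition. Your present result is ambiguous.

With the daily data, draw one graph per cutting, showing upper against lower shoot length with the days connected. A diagonal track means simultaneous growth, which is what you want. A track hugging an axis means dominance. One that hugs an axis and then swings toward the diagonal means the shoots took turns. Count each kind per cultivar, and check on length-versus-time plots whether the late shoot started only as the early one slowed.

Next, define an active bud. About 2.5 mm/day serves in Arabidopsis, but find the rate that separates slow from rapid growth in your own curves. Calculate RGI only for cuttings with an active bud, and give their percentage separately. Also report the longest shoot's days to activation and maximum growth rate, since a late starter is not necessarily a strong competitor. Giving slow cultivars extra time won't guarantee matched stages, because onset and duration of growth can vary independently.

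Where shoots took turns, graph RGI by day and look for a rise and fall. You can also compare values from before the leader stopped, although that is not a validated correction. Include some one-node cuttings to see whether late starts or early stops happen without a rival.

This behavior is known from certain Arabidopsis lines with altered strigolactone signaling, where it can be frequent enough to lower the mean. I don't know how common it is in chrysanthemum, but your graphs will show whether it affects your ranking.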